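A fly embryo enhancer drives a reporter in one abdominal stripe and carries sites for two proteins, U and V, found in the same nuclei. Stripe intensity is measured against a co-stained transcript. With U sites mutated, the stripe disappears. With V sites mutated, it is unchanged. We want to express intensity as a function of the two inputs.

Let u and v equal 1 for intact sites and 0 for mutated sites, and set wild-type intensity E to 1.

If U activates and V is inert, E = u. If V silences unless U blocks it, E = 1 − v(1 − u).

Both equations give 1 for wild type, 0 without U sites and 1 without V sites, so these measurements cannot distinguish them. They differ only at u = v = 0, giving 0 and 1 respectively.

Therefore, measure the double mutant before assigning either role. A restored stripe indicates blocked repression, while a blank leaves activation plausible.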